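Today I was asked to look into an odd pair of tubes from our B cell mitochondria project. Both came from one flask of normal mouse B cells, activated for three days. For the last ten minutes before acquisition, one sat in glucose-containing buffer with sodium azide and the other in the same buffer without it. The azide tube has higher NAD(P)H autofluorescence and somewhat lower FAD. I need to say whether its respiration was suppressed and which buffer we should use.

NADH fluoresces and its oxidized form does not, so suddenly stopping its oxidation makes a fuelled cell brighter. Azide inhibits complex IV, which fits the direction in these files.

Is there any reason to distrust that reading? I would hesitate if the cells had activated with defective mitochondrial DNA replication. Such cells can miss most of the normal NAD(P)H gain and end up with a higher redox ratio while respiring less. I would then want resting cells, set glucose conditions and an oligomycin response before interpreting the baseline. I would also check the direction myself, since labs have had mixed results.

But these are normal cells from one flask, and their histories differ by ten minutes. There is no chronic defect to account for, so I will do the conventional analysis.

First, I will confirm that both files used 355 nm excitation, with NAD(P)H at 450/50 and FAD at 560/40, and that the voltages and temperature matched. I will also check that no antibody spills into those channels.

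Second, I will apply one live, single-cell gate to both files and export the medians.

Third, I will calculate FAD/(NAD(P)H+FAD) for each tube. Higher NAD(P)H and lower FAD give a lower ratio, which I can read as consistent with acute respiratory inhibition.

Fourth, because one pair of tubes is little to go on, I will repeat the split with fresh cells. I will equilibrate them in glucose medium for 45–60 minutes, take baselines, add azide or plain buffer, and follow both until the signals settle.

Finally, I will report the two intensities with the ratio and recommend azide-free buffer for live metabolic measurements. If anyone needs the actual percentage of respiration lost, I will have to measure oxygen consumption.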